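How could turning on a growth-promoting gene appear to do nothing? Give plant cells an inducible gene for making auxin, and it may leak enough to boost growth before you add any inducer. Your untreated control already enjoys the benefit. Whenever a control quietly does part of the job, the real effect looks smaller.

Now take a human enzyme.

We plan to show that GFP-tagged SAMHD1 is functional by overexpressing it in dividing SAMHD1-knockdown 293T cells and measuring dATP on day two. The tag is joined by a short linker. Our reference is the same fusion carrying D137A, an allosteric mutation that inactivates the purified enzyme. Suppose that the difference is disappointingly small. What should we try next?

Notice that we have assumed our reference does nothing. It is our uninduced plant culture, and any hydrolysis it retains is the leak, perhaps magnified by sheer quantity of protein. Both samples would lose dATP, and we might rebuild a perfectly good fusion.

In fact, overexpressed D137A can pull dNTPs partway from empty-vector to wild-type levels, whatever it does after purification. Labs don't all agree, so check before touching the linker. Add empty vector and a fusion carrying the catalytic mutation D207N, expressed as strongly as the others. Those two should agree. If D137A falls below them, your reference was active, and you should judge the fusion against D207N.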